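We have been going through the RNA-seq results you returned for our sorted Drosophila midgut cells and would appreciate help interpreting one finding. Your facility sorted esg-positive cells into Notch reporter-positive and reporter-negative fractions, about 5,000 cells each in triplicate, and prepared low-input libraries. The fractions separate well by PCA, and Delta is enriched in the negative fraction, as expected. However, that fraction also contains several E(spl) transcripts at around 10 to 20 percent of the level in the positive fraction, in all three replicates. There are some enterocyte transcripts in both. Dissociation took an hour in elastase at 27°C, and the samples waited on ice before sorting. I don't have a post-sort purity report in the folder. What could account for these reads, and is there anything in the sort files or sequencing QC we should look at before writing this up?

At least some of these reads probably come from the stem cells themselves. They have low baseline Notch activity that drives E(spl) expression but goes undetected by the standard Su(H)GBE (NRE) reporter. Enteroblasts in the negative fraction could also contribute, either newly signalling cells whose reporter has not matured or dim cells near the gate. We would check in this order:

1. See which genes are involved. Mostly mα, mβ and m3 would fit baseline activity, without excluding carryover. Stem cells can also express m8 independently of Notch.
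2. Compare reporter reads between fractions, adding the reporter to the reference if necessary. A similar 10 to 20 percent ratio favours enteroblasts, whereas almost none suggests expression the reporter misses. Enteroblast markers such as klu should follow the same pattern.
3. Inspect the FCS files for closely abutting gates and loose singlet gating, since stem cells and enteroblasts often remain paired. We would also need to check whether a post-sort reanalysis was recorded, as purity cannot be reconstructed without one.
4. Review raw counts, duplication and stress genes. Handling can alter E(spl) levels quickly, particularly if the buffer contained EDTA, which can activate Notch.

The enterocyte transcripts probably reflect ambient RNA from damaged cells, and matter little if low and similar in both fractions.

You can write these up as enriched populations, without calling the negative fraction Notch-inactive. To claim Notch activity in stem cells, use E(spl)mβ-lacZ with Delta staining, or HCR for mβ and Delta, in intact guts, and confirm that Notch RNAi removes the weak signal. For any repeat sort, leave a gap between gates, reanalyse an aliquot and include actinomycin D during dissociation.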